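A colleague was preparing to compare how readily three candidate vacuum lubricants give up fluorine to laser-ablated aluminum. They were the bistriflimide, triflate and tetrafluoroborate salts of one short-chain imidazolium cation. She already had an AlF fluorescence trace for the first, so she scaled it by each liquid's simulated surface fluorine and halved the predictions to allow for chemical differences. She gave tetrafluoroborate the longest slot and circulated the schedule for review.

AlF fluorescence arises only when aluminum reaches fluorine, removes it and escapes as AlF. Her simulations address access alone, and anion chemistry can shift the yield more than tenfold, well beyond her margin. She should use measured anion responses relative to bistriflimide: 0.07–0.10 for triflate, despite its similar CF₃ groups, and 0.9–1.3 for tetrafluoroborate, despite its low exposure. Triflate therefore needs the long slot. Divide the reference time by that ratio, or by its square if background noise dominates. These values come from one apparatus, so she should confirm them with a pilot.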